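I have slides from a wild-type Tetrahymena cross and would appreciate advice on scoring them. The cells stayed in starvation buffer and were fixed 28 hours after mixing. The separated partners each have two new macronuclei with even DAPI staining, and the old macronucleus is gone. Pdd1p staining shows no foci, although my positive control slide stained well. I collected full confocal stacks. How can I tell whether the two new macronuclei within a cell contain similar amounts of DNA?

Your existing DAPI stacks will do the job. The stage that needs special handling is around 12–14 hours, when Pdd1p bodies look DAPI-dim despite probably concentrating DNA. For those structures, you would use an anti-DNA antibody backed by in situ hybridization. They largely disappear by 15–18 hours, and your 28-hour cells have none, so proceed normally.

First, keep cells in which both new macronuclei are fully captured and unsaturated. Favor those with the two nuclei at similar depths, because signal weakens deeper in the specimen.

Next, outline each nucleus through the stack, taking care to exclude micronuclei. Multiply its volume by its mean DAPI intensity after subtracting local background. Call the two totals A and B, and calculate their fractional difference as |A − B| / ((A + B) / 2).

Finally, image and outline a subset again to estimate measurement error. Differences comparable to that error are consistent with similar DNA content. Plot the values for all cells, and repeat with an independent cross before generalizing.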